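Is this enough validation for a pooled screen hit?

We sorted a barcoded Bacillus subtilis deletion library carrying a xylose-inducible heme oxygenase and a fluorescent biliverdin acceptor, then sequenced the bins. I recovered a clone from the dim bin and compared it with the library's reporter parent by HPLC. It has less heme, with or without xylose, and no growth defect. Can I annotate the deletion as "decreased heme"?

**Best answer:** First rebuild the deletion in a strain that never received the reporter. Your no-xylose cells still encode a heme-consuming enzyme, and even slight expression might unbalance mutant and parent unequally. HPLC tells you what those cells contain, but cannot tell you what they would contain without the construct. The correct annotation could be "decreased," "unchanged" or even "increased."

Run six groups together: each genotype with induced reporter, uninduced reporter and no reporter. Use several biological replicates and hold medium, heme supply and harvest time constant. Quantify heme chemically, normalize to biomass, and take R = mutant/parent within each condition.

Annotate from the no-reporter R. Verify it by pyridine hemochrome and by porphyrin fluorescence, subtracting an unheated blank to remove existing protoporphyrin. If they conflict, leave the call open. Also report log(R with reporter) − log(R without), whose confidence interval shows whether the construct changes the effect.

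Your screen remains useful for finding candidates. Sign changes are thinly documented and their frequency is unknown, so verify whichever hits you intend to name.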